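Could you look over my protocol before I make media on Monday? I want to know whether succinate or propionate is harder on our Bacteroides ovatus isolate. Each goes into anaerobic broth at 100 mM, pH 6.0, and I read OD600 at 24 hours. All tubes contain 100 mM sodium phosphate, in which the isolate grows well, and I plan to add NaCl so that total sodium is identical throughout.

Your isolate has only shown that it tolerates 100 mM phosphate when neither acid is present. Buffer that does nothing alone can sharply increase an acid's inhibition, or turn slight stimulation into suppression, so your ranking could depend on the phosphate.

Run succinate, propionate and plain broth at 0, 10, 50 and 100 mM phosphate, with three independent cultures and sterile blanks. Adjust each finished medium to pH 6.0, then recheck after sterilization and gassing, and at harvest.

Drop the sodium top-up. Extra salt might worsen inhibition, and equal sodium leaves ionic strength unequal. Use separate NaCl tubes at about 0.10 M to match propionate and 0.25 M to match succinate.

Express blank-corrected OD relative to plain broth with the same phosphate, and test the interaction in OD ~ acid + phosphate + acid:phosphate. Keep the lowest level that limits drift to 0.2–0.3 units, provided adjacent levels agree. Otherwise, report each level with its final pH, since drift may contribute. Little is known across strains, so let this series decide what suits yours.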